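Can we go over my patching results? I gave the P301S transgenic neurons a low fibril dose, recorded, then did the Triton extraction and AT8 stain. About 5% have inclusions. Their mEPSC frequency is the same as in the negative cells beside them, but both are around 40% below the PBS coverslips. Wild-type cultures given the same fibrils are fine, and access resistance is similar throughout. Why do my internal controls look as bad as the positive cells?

Most likely your internal controls are affected too. In P301S neurons, low-dose seeding can give few inclusions but widespread diffuse and punctate AT8 staining, which Triton extraction removes. This may not hold in every system, and the link to function is only correlational, so check it in yours. Your wild-type and access resistance results argue against general fibril toxicity or a recording artefact.

I'd consider these causes, in order:

1. Your negative cells have early pathology. Fix seeded and PBS coverslips in 4% paraformaldehyde, permeabilise afterwards, and stain for AT8. AT8 also labels normal tau in young neurons, so set thresholds from the PBS cells. If the cultures separate, score recorded cells blind as inclusion-bearing, early pathology or apparently unaffected. Otherwise, score inclusions with MC1 or extraction. Put biocytin in the pipette so you can score each cell's whole arbor.

2. Shared inputs have fewer synapses or release less. mEPSC frequency largely reflects the synapses a cell receives, and neighbours sample the same axons. Stain sister coverslips for VGLUT1, Homer1 and MAP2, and measure AT8 area outside somata. Fewer paired puncta per length of dendrite indicates synapse loss. If density is normal, measure paired-pulse ratio, which should rise if release probability has fallen.

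3. Seeding has killed some neurons, leaving fewer partners and making 5% an underestimate. Count NeuN-positive cells per field, and record earlier or lower the dose if they are down.

4. Seeded cells release something that affects their neighbours. If the other checks are clean, put conditioned medium on unseeded cultures, with and without tau immunodepletion to check whether tau, including leftover fibrils, is responsible.

Start with AT8, the synapse stain and NeuN counts, using unextracted coverslips from three preps. Check amplitudes in your existing recordings too, because smaller events can slip below threshold and look like a frequency drop.

For the next round, use PBS-treated transgenic sisters as your main control, add tau monomer if you can, and treat the prep as the replicate. The neighbour comparison still tells you whether a somatic inclusion adds anything. To isolate that effect, try sparse P301S expression in wild-type cultures before seeding, so that most inputs are healthy.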